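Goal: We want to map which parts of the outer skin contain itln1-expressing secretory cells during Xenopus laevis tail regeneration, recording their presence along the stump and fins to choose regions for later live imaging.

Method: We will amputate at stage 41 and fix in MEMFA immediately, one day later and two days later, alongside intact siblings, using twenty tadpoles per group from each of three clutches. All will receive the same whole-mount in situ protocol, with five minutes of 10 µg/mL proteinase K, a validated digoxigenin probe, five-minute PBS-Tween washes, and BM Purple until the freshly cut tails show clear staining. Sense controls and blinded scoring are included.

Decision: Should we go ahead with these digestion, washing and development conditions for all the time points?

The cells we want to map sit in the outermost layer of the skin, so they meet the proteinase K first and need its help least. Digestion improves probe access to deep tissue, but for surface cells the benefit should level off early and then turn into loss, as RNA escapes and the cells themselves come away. That loss would concern us with a long or concentrated digestion, but five minutes at 10 µg/mL is a mild, ordinary treatment for fixed tadpoles.

The remaining question is whether freshly cut tails are a fair guide to the healed ones. They would not be if our target lay deep inside, in the notochord for example. An open stump admits reagents that a sealed one keeps out, so stopping development by the fresh tails could make later samples falsely negative. However, we are scoring only the outer skin, which is bathed directly in probe and antibody at every time point. Wound closure puts no barrier in front of it. Short washes should likewise clear such exposed tissue, and the sense controls will show any background.

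We should go ahead with the planned digestion, washes and development for all groups. We will judge the stopping point from distinct skin cells away from the cut edge, then map their presence along the stump and fins to choose our imaging regions.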